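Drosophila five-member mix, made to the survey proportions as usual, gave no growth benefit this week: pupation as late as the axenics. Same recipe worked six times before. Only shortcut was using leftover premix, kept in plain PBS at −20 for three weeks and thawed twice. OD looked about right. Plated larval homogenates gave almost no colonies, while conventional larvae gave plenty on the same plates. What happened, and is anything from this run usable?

The premix almost certainly died. Freezing at −20 °C in PBS without cryoprotectant, then thawing twice, can cut viability by orders of magnitude. Dead cells still scatter light, so the OD looked fine, and the growth from conventional larvae shows that your plates worked. To confirm, plate any remaining premix, neat and diluted, beside a fresh mix.

Exclude the treated group as a failed inoculation, since it says nothing about the live community. Don't relabel it as axenic or as a killed-bacteria control, because a few cells survived. Your axenic versus conventional comparison is still usable, provided the axenics passed their sterility checks.

For the repeat, keep the recipe and change only the handling:

- Grow all five fresh from the master stocks, mix on the day, and use new axenic embryos, as late inoculation won't give comparable timing.
- Plate the inoculum when you dose, and a few larvae around day three, to catch failures early.
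- If you want a premade version, freeze strains separately in single-use aliquots with 15 to 20% glycerol at −80 °C. Wash after thawing and dose by post-thaw CFU, because the strains will survive unequally.

Run the first frozen batch beside a fresh mix before relying on it.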